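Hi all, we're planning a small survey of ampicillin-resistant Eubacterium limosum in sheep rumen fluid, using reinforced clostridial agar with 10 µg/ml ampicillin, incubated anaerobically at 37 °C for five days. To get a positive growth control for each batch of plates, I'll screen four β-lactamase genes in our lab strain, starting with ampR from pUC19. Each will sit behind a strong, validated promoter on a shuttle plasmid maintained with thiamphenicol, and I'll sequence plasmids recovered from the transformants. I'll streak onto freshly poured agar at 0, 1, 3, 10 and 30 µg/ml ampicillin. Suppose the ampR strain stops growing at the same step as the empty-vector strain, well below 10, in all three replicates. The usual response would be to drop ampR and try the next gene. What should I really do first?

An identical cutoff could mean that ampR never had a fair test, so I'd consider what else is on those plates. Reinforced clostridial agar contains cysteine, which can degrade penicillins as well as lower the redox potential, and five days at 37 °C will cost some ampicillin too. But losing drug would let both strains grow at higher nominal concentrations, so it can't explain failure well below 10 µg/ml.

Thiamphenicol inhibits translation, which might limit enzyme production if you keep it in the agar. However, both strains carry resistance to it, and growth on your ampicillin-free plates would show that they make protein adequately. Could the shuttle backbone already carry its own bla, making the empty vector a poor comparator? That could explain a tie, but both strains would still be too sensitive to use.

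A damaged gene or silent promoter is largely covered by your sequencing and promoter validation. The roughly threefold steps could hide a small gain in resistance, though not one that meets your needs. Streaking also gives an uneven inoculum, but crowded cells share β-lactamase protection, so the heavy end of the streak gives ampR a generous test.

That leaves the protein itself. The pUC19 enzyme is a TEM β-lactamase that normally works in the periplasm of a Gram-negative cell. In E. limosum it may be poorly translated, exported or retained near the wall. Your result wouldn't distinguish those possibilities, and a nitrocefin assay or a new signal peptide would be worthwhile only if you needed this particular gene. You need any strain that grows reliably at 10 µg/ml, and you have three candidates waiting.

I'm confident the usual response is right. Drop ampR and try the next gene.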